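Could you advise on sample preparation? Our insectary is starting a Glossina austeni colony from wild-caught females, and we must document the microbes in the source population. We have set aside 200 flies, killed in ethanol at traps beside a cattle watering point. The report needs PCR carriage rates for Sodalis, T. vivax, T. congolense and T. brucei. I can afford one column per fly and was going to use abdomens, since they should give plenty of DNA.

Spend that column on the head and attached proboscis, removed with a fresh blade. Trypanosomes merely drunk from those cattle reportedly leave DNA in abdomens for up to eight days, inflating your rates, while heads clear within a day. Haemolysin PCR will find Sodalis in heads, and ITS1 PCR covers all three trypanosomes, including T. brucei well above dissection rates. Confirm apparent Sodalis absence by qPCR. Evidence for the timings is thin, so keep the bodies for spot comparisons, and state that your figures omit infections restricted to the midgut.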